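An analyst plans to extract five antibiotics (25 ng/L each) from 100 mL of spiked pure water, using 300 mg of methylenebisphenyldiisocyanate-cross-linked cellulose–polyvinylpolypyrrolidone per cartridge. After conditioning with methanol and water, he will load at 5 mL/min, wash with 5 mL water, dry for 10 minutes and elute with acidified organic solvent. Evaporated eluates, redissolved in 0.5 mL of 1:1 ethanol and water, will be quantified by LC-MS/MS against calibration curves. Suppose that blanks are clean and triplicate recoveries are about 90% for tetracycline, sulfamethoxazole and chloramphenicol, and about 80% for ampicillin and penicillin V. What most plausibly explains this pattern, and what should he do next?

The sorbent is extracting all five antibiotics well, and the slightly lower recoveries of ampicillin and penicillin V most plausibly reflect modest breakdown during work-up. Recoveries of 80–90% are good at 25 ng/L, so he should keep the procedure and go on to validate it in real water samples.

The two lower compounds are both penicillins. Their strained β-lactam ring can be opened by water or alcohols, especially in acid, so some loss during acidified elution, evaporation and standing in aqueous ethanol is unsurprising. The other three lack this ring. Recoveries alone do not prove that mechanism, and a ten-point gap in triplicates should not be overinterpreted.

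Could loading at 5 mL/min leave too little time for binding? That is an ordinary flow for a cartridge of this size, and 12.5 ng of total analyte is tiny relative to 300 mg of sorbent. The five molecules also diffuse at broadly similar rates, so inadequate contact should affect them all, yet three reach about 90% through the entire procedure. Any loss due to flow is too small to justify slower loading.

He should next spike tap and river water at several concentrations and establish recovery, precision and quantification limits, using matrix-matched calibration or isotope-labelled internal standards. Gentle evaporation and prompt analysis will help keep the penicillin losses small.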